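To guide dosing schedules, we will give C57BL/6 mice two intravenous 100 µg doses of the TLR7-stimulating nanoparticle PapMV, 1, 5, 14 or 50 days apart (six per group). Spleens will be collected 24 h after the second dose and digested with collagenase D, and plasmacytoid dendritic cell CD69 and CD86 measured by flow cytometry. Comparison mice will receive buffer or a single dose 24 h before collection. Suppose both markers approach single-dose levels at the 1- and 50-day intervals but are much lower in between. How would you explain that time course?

The curve seems to show a refractory state that takes several days to develop and then wears off. That reading requires the markers at every interval to reflect the second dose.

At the 1-day interval, this is doubtful. Those spleens are collected only 48 h after the first injection, and surface CD69 and CD86 can remain elevated that long, particularly while particles and type I interferon persist. Cells entirely unresponsive to the second dose could therefore still look activated. TLR7 desensitization, including loss of IRAK1, generally develops within hours to a day, so tolerance is likely to be present already. Neither buffer nor a single dose at 24 h measures this carryover, which could account for most of the signal.

By day 5, the original activation should have faded, exposing the weak second response. Lingering desensitization and altered pDC numbers may contribute, but splenic pDCs turn over within roughly one to two weeks, making cell-intrinsic tolerance a weaker explanation at day 14. PapMV is a highly immunogenic, repetitive protein particle, so IgM by day 5 and IgG by day 14 could redirect it to phagocytes before it reaches pDCs. Recovery at day 50 would then require that interference to have weakened. Since IgG often persists, this part needs checking against titers.

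The likeliest explanation is therefore early suppression masked at day 1 by residual activation, followed by tolerance and probably antibody interference at days 5 to 14, with real recovery by day 50. The result does not establish that daily dosing works. Add a group given PapMV and then buffer one day later, collected at 48 h, and measure serum interferon-α about 6 h after the second injection, when little fresh induction is expected. Challenging with an unrelated TLR7 agonist such as R848 at days 5 and 14 would separate pathway tolerance from particle-specific antibody effects.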